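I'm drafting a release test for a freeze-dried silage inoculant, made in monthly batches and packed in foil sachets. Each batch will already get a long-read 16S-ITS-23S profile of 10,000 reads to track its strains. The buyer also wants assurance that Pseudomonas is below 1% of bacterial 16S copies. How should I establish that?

You would be certifying that something is scarce, so any method must be able to recover it from a mixture. Procedures that lose particular sequences lose them however long you run them. Draft genomes from short unpaired reads, for instance, can look nearly complete yet lack half their transfer RNA genes, because repeats break the assembly at any depth. Your strain profile could look equally complete, and pass a batch that ought to fail.

For reasons still unknown, 16S-ITS-23S profiling can entirely miss a genus making up a tenth of the community, even when it detects that genus elsewhere. Neither 10,000 reads nor a positive from another batch sets an upper limit.

Base the certificate on Pseudomonas qPCR with different primers, alongside total bacterial qPCR on the same DNA. Include known positives and extraction blanks, and validate a detection limit below 1% of 16S copies. Experience with long reads varies between labs, so check yours with a mock community containing Pseudomonas from your production site.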